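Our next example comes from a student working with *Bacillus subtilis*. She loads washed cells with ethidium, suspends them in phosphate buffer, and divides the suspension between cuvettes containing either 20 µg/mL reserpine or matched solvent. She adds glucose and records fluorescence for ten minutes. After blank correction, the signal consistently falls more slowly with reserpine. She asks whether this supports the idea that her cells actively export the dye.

Some of you will remember that concentration from *Mycoplasma hyopneumoniae*. There, 20 µg/mL reserpine holds back growth, and an MIC plate needs days of growth to change color. A sluggish culture can pass for a drug-sensitive one, which is why we start that organism at 5 µg/mL and check that it grows normally.

Now ask what has to grow in this student's experiment. Nothing does. Her cells are sitting in buffer, both cuvettes came from one suspension, and the measurement is over in ten minutes. A difference in multiplication cannot have produced her signal, so four days of growth curves would not help her interpret it.

She should keep her dose and analyze the traces in the ordinary way. She divides each corrected trace by its starting value, fits the initial decline, and compares the slopes across independent preparations. Slower loss with reserpine supports reserpine-sensitive efflux, and she can say so. What she cannot yet do is name the transporter, because this inhibitor acts on more than one.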